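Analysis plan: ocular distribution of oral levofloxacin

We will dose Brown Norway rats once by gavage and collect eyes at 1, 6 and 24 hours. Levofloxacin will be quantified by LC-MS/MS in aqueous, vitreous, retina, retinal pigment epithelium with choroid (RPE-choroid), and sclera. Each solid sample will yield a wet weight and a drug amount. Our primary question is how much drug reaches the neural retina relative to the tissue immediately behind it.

For a melanin binder, a retinal measurement includes the drug in any pigment left on the sample. If RPE-choroid is 100 times as concentrated as retina, 1% carryover doubles the reading. Handling experience suggests that fresh or frozen dissection leaves more pigment, so we will use brief fixation, which gives nearly clean retina.

1. We will confirm extraction by incubating 1 µM levofloxacin with 1 mg/mL Sepia melanin for two hours and measuring recovery from the pellet. The solvent will be ethanol:water (4:1) with 100 mM ammonium hydroxide, which should recover roughly 60%. Repeat washes add little and will be omitted.
2. In three additional dosed rats, we will fix one eye and dissect the other fresh, leaving the posterior layers together in both. We will compare weights and drug amounts and assay the spent formalin. Fixation halves posterior levofloxacin in albino rats, but we expect little change in pigmented animals.
3. After euthanasia and before enucleation, we will withdraw about 10 µL of aqueous with a 30G syringe. About 6 µL of vitreous will be taken by glass capillary through a 20G puncture 2 mm behind the limbus.
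4. Each main-study eye will spend 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature.
5. We will remove the anterior tissues and remaining vitreous, lift out the retina, pick off pigment and reject heavily contaminated pieces.
6. We will peel RPE-choroid from sclera, then weigh, extract and assay each layer.

Scleral values will be flagged as elevated by retained pigment. Retinal values will be described as approximate, because recovery from retina alone is not established and the paired eyes can miss changes confined to it. We will report the ratio of retina to RPE-choroid at each time, alongside any bias found in step 2.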